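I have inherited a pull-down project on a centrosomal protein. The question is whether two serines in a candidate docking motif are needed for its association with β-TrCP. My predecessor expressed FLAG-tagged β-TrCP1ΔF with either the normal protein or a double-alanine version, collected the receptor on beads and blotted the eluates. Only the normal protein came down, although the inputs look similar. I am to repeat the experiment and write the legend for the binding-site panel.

A serine mutant next to ΔF makes me pause when both are offered as proof that some cellular function needs the ligase. One removes the docking site and the other occupies it, so either might displace a different partner. That claim calls for double knockout and add-back in one's own cells, particularly as the evidence is sparse and labs disagree.

Here, however, ΔF is the bait, and the readout is association with that bait. I am not inferring anything from inhibition of a function. The truncation is useful because it retains the substrate-binding domain without sending its catch for destruction.

I will repeat the ordinary co-immunoprecipitation with phosphatase inhibitors in the lysis buffer and an empty FLAG vector as the background control. Using unsaturated blots, I will normalize recovered protein to its input and to recovered bait, then compare the two versions across independent transfections.

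If the difference holds, my legend will say that association with β-TrCP1ΔF requires the intact serine motif. That answers the question I was given.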